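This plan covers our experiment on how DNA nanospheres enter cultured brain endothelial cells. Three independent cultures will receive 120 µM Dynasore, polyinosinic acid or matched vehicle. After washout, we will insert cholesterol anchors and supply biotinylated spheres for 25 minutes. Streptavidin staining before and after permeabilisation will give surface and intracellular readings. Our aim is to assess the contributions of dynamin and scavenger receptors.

Intracellular signal arises through attachment followed by entry, and pretreatment can reduce either, despite synthetic anchoring. We therefore predict decreases in both readings, so intracellular loss alone may overstate blockade. Support comes from one cell type, and we will measure the surface change ourselves.

Each background-corrected reading will be normalised to vehicle. Comparable decreases will be reported as compatible with lost binding. Since uptake does not track binding proportionally, we will titrate anchors under vehicle and plot intracellular against surface signal. Only treatments falling below this curve will provisionally implicate a pathway.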